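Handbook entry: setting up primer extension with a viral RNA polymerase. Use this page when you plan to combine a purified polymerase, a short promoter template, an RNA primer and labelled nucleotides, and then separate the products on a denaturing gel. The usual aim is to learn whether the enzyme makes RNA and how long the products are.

1. For Tilapia Lake Virus polymerase, end the primer in two matching cytidines. On the segment 9 promoter, an uncapped primer with a third match extends weakly with ATP and UTP and undetectably with all four NTPs.
2. For untested enzymes, compare both overlaps, because this failure may or may not carry over.
3. Use a partial mix that labels both products but lacks the nucleotide pairing at +1. Titrate that nucleotide in, and include the full mix.
4. Total all extended bands, since stalled products can lengthen.
5. If both primers keep working, use either. If only the three-match primer fails, use two matches.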